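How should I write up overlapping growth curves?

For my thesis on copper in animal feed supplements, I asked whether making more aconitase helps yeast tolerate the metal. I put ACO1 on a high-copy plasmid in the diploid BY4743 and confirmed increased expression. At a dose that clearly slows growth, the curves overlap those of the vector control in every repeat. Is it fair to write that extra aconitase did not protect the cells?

Best answer: That is a fair statement. I would hesitate if your host had working Hap1, which can conceal the benefit of an extra iron-sulfur protein, as happens with ferredoxin, or if it lacked antioxidant enzymes, which can cancel that benefit. BY4743 has the defective HAP1 allele on both chromosomes and keeps those enzymes, so neither concern applies. Report ln(2)/doubling time for both plasmids, give the difference with its confidence interval, and name the strain and dose. You need no second background for that claim. Whether copper damages aconitase is a separate question.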